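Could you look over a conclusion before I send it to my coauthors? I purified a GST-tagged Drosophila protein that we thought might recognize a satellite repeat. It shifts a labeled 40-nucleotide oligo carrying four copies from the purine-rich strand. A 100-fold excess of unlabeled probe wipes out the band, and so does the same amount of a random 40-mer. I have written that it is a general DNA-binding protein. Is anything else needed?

Measure affinities for the purine-rich strand, the pyrimidine-rich strand, their duplex and composition-matched scrambles before keeping that sentence. Your protein may prefer the strand you never offered it. Also, at 100-fold excess, even a tenfold weaker competitor removes about nine tenths of a band when protein is limiting and probe is saturating.

I would proceed as follows.

1. Order the panel biotinylated, adding 40-mers with different repeat counts to find where binding plateaus.
2. Immobilize each at about 60 response units for surface plasmon resonance.
3. Inject a blank and twofold protein steps from 50 to 800 nM, with three minutes of association and ten of dissociation. Adjust the range to bracket each dissociation constant (Kd).
4. Fit equilibrium response against protein concentration P using R = Rmax × P/(Kd + P), and compare apparent Kd values as ratios.
5. Confirm that GST alone does not bind.

For now, tell your coauthors that it binds DNA, including unrelated DNA in excess, and that its sequence preference is undetermined.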